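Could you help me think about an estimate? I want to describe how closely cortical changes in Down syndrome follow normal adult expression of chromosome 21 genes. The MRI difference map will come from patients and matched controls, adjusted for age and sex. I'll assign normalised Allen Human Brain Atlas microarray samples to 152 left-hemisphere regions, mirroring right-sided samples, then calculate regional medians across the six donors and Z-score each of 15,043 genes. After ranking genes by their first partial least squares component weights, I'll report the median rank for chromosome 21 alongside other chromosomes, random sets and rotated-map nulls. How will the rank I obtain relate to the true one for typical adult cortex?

The Allen atlas samples many sites in six adult brains, and your pipeline reduces these to one spatial profile per gene. With a single MRI map as the response, each gene's first-component weight is essentially proportional to its correlation with that map. The chromosome's median rank then summarises roughly a hundred or more such correlations.

With only six donors, it is natural to ask whether one unusual brain could set the ranking. It would have to differ in spatial pattern, since normalisation largely removes overall offsets, and that pattern would have to survive a median across donors. It would also need to resemble your MRI map and move many chromosome 21 genes in the same direction relative to other genes. That combination is unlikely. Regional medians resist a single outlier wherever several donors contribute, mirroring improves coverage, and the broad cortical expression gradients are largely shared among adults. Individual genes with weak spatial variation will have noisy ranks, but the median across the chromosome is much steadier.

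Your rank should therefore be a reasonable approximation to the one for typical adult cortex. Expect some sampling error, with measurement noise tending to pull a real enrichment modestly towards the middle, about 7,500 of 15,043. Report it as planned, using the other chromosomes and random sets to show how distinctive it is, and the rotated maps to show whether it exceeds what spatial smoothness alone produces.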